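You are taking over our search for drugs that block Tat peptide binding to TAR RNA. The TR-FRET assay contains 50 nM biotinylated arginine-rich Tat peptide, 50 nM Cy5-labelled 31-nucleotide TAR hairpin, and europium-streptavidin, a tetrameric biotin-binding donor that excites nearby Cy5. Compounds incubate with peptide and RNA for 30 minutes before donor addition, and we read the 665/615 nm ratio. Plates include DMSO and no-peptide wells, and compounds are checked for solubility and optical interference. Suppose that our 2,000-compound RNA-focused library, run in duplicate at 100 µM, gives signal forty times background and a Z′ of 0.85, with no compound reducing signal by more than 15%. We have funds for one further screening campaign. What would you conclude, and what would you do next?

Taken at face value, an excellent Z′ with no hits suggests that the library lacks inhibitors. However, this Z′ compares complete reactions with wells lacking peptide. It shows that the complex is easily detected, without showing that a competitor can disrupt it.

Noise is an unlikely explanation given the duplicates and wide window, and insolubility and optical masking have been checked. Poor chemistry remains possible, but RNA-focused libraries usually contain cationic and intercalating molecules. At 100 µM, some should disturb an arginine-rich peptide even nonspecifically. Their total absence points toward an assay that resists competition.

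Reagent concentration could contribute. Tat peptides are known to bind TAR with roughly nanomolar affinity, depending on salt, so 50 nM of each may be well above the dissociation constant. That would weaken apparent inhibition, though it might not erase every hit.

The donor offers a further mechanism. Streptavidin can gather up to four peptides into one highly cationic cluster. TAR has one preferred bulge site, but arginine-rich peptides also bind its loop and backbone, so neighbouring peptides could hold the same RNA or link several into a network. Compounds would then face a much tighter interaction than intended. The 30-minute preincubation offers little protection, because reversible inhibitors can be displaced once the clusters form. Clustering would also fit the very bright, steady signal.

The screen is therefore inconclusive about the library. Insensitivity to competition seems likely, while streptavidin-driven avidity is the leading suspected cause and remains unproven.

The assay should be rebuilt with a monovalent donor, using Tat directly labelled with europium chelate, and with both partners near or below their measured dissociation constant, accepting a smaller window. Before committing the funds, unlabelled Tat and a known weak TAR ligand such as neomycin should be titrated in the old and new formats. A marked shift toward lower inhibitory concentrations would support the diagnosis. Once the weak competitor registers clearly at 100 µM, the final campaign should go to rescreening the same 2,000 compounds.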